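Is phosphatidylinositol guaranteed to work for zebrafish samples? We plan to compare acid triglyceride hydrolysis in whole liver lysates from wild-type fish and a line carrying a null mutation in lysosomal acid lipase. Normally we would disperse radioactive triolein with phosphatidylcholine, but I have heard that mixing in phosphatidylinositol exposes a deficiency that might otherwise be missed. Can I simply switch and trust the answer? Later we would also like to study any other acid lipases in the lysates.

It is the first thing to try, but it is not guaranteed, since the effect is established in lysosome-enriched mouse liver fractions and not in fish lysates.

The reason to bother is that a preparation with no lysosomal acid lipase (LAL) can hydrolyse triglyceride at nearly the normal rate when phosphatidylcholine (PC) is the only emulsifier. Where that happens, negatively charged phosphatidylinositol (PI) uncovers the defect by favouring LAL over other acid lipase activity. You can find out how your material behaves in one run.

1. Prepare two substrates, each with 300 µM triolein and 10 µCi/ml tritiated triolein. Use 45 µM PC in one and 45 µM total PC/PI, at a 3:1 molar ratio, in the other.
2. Dry each lipid mixture, sonicate it in 100 mM sodium acetate at pH 4.5, and supplement it with 5% fatty-acid-free albumin.
3. Set up both genotypes on both substrates, with either vehicle or the LAL inhibitor Lalistat 2 at 20 µM. That makes eight conditions, plus buffer blanks.
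4. Combine 100 µl of substrate with 100 µl of lysate containing 50 µg of protein. The standard incubation is one hour at 37 °C.
5. Extract and count the liberated fatty acid, subtract the blanks, and compare the gap between genotypes on the two substrates.

If the gap is wider with PI, adopt that emulsion for LAL. If neither emulsion separates the fish, verify their genotypes and your substrate.

For your later project, look at the wild-type tubes with PC alone. Substantial inhibition by Lalistat means that you should keep the inhibitor in those experiments, as LAL is contributing to the signal. If it makes little difference, PC by itself is enough.

Should you have too little lysate for the comparison, use PC/PI to measure LAL and PC plus Lalistat to study the other lipases.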